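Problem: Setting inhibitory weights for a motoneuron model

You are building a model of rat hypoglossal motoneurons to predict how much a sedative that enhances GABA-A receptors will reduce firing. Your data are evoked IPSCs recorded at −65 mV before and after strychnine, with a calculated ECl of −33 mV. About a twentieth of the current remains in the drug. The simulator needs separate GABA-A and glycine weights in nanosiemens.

Caution: Dividing both currents by V − ECl could make the GABA weight several times too small, so the sedative would appear ineffective. The two components may reverse 10–15 mV from each other and as much as 30 mV below the Nernst prediction, leaving GABA almost no driving force at your holding potential.

Remedy: Derive the weights from new current-voltage curves.

1. Using caesium and QX-314, evoke IPSCs late in 800 ms steps spanning −105 to +15 mV. Collect control and strychnine series in each cell, then verify that gabazine abolishes the rest.
2. Remove the voltage-gated baseline and average over one fixed window.
3. From each command, subtract the junction potential and the product of total current and uncompensated series resistance.
4. Fit splines, taking glycine as control minus strychnine at equal corrected voltages.
5. Give the model each component's slope at −60 mV.

Limits: The separation is not found consistently, so inspect your own zero crossings. If they coincide, current ratios give the relative weights. Somatic slopes can still undercount distal synapses.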